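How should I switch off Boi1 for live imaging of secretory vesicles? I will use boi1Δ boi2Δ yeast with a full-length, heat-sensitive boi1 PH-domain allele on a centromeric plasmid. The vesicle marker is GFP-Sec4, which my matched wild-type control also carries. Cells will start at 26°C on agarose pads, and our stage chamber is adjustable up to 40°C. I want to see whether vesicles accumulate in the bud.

Best answer: These delicate mutants may not tolerate tagged Sec4 even when the control does, so establish that your strain is viable and change the marker if necessary. The other issue is that your off switch also stimulates the cell. When a treatment causes both injury and a compensating response, adding more for good measure can undo its effect. Here, extra heat may raise PI(4,5)P2 enough to support the mutant PH domain. You could film normal traffic and wrongly decide that Boi1 is dispensable for it.

That explanation is unproven, but several full-length boi1 mutants do fail at 35°C while growing at 37°C, so aim for 35°C. First confirm the profile of your tagged strain by spotting dilutions beside the control at 26°C, 33°C, 35°C and 37°C for two days. Don't integrate the allele for more even expression, as these mutants have been recovered only on plasmids. Finally, measure the temperature at the pad itself, prevent upward overshoot, and check that mutant cells, which can keep enlarging, develop polarized growth defects and eventually lyse there while controls bud normally.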